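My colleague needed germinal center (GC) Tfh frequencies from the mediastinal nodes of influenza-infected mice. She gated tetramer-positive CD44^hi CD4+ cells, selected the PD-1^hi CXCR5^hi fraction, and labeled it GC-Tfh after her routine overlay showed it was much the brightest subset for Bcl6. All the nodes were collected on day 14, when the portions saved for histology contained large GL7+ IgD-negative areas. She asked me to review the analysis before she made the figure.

Her label is sound, and she can go ahead. This gate misleads when nodes are sampled before GCs have formed. Around days 6–7 of influenza infection, plenty of cells are already PD-1^hi CXCR5^hi and score as Bcl6-positive, although their Bcl6 only matches that of the intermediate PD-1+ CXCR5+ subset. Much higher expression comes later, with further differentiation that depends on B cells. Counting the early cells would credit a node with GC-Tfh cells before it had any GCs.

Her samples all come from day 14, with well-developed GCs visible in the same tissue, so that early stage is behind them. Her overlay also shows the Bcl6 brightness expected of mature cells. The conventional gate means what she takes it to mean, and no additional harvests or normalization are needed.

She should divide the high-gate count by the tetramer-positive CD44^hi CD4+ count for each mouse and plot the percentages. Laboratories do not all see the same early pattern, so anyone extending the work to earlier days should check Bcl6 intensity and histology afresh.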